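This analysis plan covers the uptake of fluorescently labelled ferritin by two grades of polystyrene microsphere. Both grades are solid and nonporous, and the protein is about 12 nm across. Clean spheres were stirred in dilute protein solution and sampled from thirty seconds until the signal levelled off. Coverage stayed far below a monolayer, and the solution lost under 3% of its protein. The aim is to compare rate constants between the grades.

Each curve will be fitted with the ordinary model, q = qe[1 − exp(−kt)], where qe is the plateau and k is the rate constant. That model overstates k when a small solute diffuses into plastic, because the flux is unusually high until internal diffusion layers have developed. A 12 nm protein cannot enter nonporous polystyrene, so binding is confined to the surface and this internal transient cannot occur. We will therefore keep the curve anchored at zero, inspect residuals as usual, and compare the two constants using confidence intervals from replicate runs.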